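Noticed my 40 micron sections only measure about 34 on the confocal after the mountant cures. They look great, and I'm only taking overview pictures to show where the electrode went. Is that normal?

Yes, that's normal. Hardening mountants lose water or solvent as they cure and flatten the tissue a little, and any drying on the slide before coverslipping adds to it. Going from 40 to 34 microns is only 15%, which is modest. If you're using a dry objective, refractive index mismatch can also make the section appear thinner than it is.

For showing where the electrode went, you don't need to change anything. A section attached to glass shrinks mainly in thickness, so the track keeps its position relative to the surrounding landmarks. Take your overviews as planned and add a scale bar.

If you work out the electrode's position by counting sections, use the 40 microns you cut them at, and remember to include any sections you skipped.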